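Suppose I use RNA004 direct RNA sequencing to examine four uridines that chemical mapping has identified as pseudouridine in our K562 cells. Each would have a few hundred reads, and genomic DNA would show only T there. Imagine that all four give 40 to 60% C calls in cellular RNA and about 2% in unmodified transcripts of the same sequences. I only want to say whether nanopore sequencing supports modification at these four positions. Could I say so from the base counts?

Compare each site's C fraction with that of its unmodified counterpart, and report the excess as support for modification. With the figures you suppose, all four sites would pass comfortably.

Base counts cause trouble when a lack of C calls is used to reject a site. On RNA004, some fully pseudouridylated positions barely miscall even though Dorado's modification model detects them. Labs differ in what they see, so anyone discarding candidates should first check both signals at known sites in their own run. You would be discarding nothing, because every position in your question has a large mismatch signal.

Your other evidence deals with the obvious alternatives. The genomic sequence excludes a T-to-C variant, the unmodified transcripts show that these sequences are not simply hard to basecall, and the chemical map identifies the modification independently.

Give the read depth and the C fraction for both sample and control, labelling the latter values as mismatch rates because they do not measure occupancy. Then state that the nanopore data support modification at all four positions.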